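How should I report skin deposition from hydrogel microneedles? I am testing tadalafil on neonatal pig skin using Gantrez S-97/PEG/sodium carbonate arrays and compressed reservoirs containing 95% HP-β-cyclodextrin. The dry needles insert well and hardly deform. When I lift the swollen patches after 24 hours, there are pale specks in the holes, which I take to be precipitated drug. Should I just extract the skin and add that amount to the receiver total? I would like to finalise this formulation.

Your 95% HP-β-cyclodextrin reservoir is sitting on carbonate-containing Gantrez/PEG, so those specks may be needle tips. As the tablet dissolves, it exposes the gel to concentrated cyclodextrin, and this combination can leave fragments in skin within a day. Good dry performance does not rule that out. Extraction would also miss it, because drug in a gel fragment would simply count as deposition.

Before finalising anything, do the following.

1. Make a second set of arrays from PVA/PVP, the better starting point for this reservoir. By weight, use 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid in water. Cast, dry and heat at 130 °C for three hours.
2. Run several arrays of each type in skin with your actual tablets for all 24 hours.
3. Run both types again with the cyclodextrin swapped for glucose. It is similar to cyclodextrin's building blocks but forms no inclusion complexes, so it helps show what swelling and peeling do by themselves.
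4. Look at each used array and its unwiped skin under magnification. A speck whose position matches a truncated needle should be treated as a tip.
5. Give tip loss for each array as a percentage: 100 × needles missing tips / needles originally present.
6. Decide on intact removal first and permeation second. If tips go missing only with cyclodextrin, change the hydrogel. If they also go missing with glucose, look at your cure, swelling and removal technique.

Glucose is only a control, as a poorly soluble drug may barely permeate without its solubiliser. Also, do not dismiss PVA/PVP for swelling less, because it can still deliver comparably.

This incompatibility is only thinly documented, and its cause, timing and extent are not established. If you try less cyclodextrin, a different cyclodextrin, a carbonate-free gel or shorter wear, check that version in skin as well.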